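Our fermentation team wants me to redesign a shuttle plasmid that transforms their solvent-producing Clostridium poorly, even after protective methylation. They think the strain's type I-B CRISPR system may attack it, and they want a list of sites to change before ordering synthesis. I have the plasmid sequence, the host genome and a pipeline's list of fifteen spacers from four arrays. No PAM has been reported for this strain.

To choose edits, I need to know where spacers match the plasmid and which matches have a PAM. Both answers depend on where each spacer really starts and stops. In arrays this small, a pipeline can count part of the repeat as spacer throughout. Six surplus bases would add four or five mismatches, and I might wrongly declare the plasmid free of targets. On the 5′ side they would also swallow the PAM, so I could end up editing irrelevant DNA upstream.

I will begin by retrieving the arrays with their genomic context, grouping them by repeat family and orienting them from RNA data or a characterized related repeat.

Next comes the check everything rests on. I will anchor the distinct spacers at one end, compute the share held by the most frequent base at each position, and do the same from the other end. Several adjacent, nearly constant terminal positions mark a block to restore to the repeat, ending where that share falls away. I will not cut for a single position. The outermost repeat gets the same extension even if it differs there, and the internal copies should match one another and any known relative. Varied ends with complete repeats need no correction. Evidence on the frequency of this error is thin, so the comparison has to decide.

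I will also align the DNA between neighboring arrays and look for degenerate repeats, since an unlisted spacer beside one could target our plasmid.

To obtain the PAM, I will search the revised spacers against phage and plasmid databases with arrays excluded, extend hits over the entire spacer, and then filter mismatches. I will plot ten bases from each side of nonredundant targets on the spacer-matching strand. The motif should sit immediately 5′ and recur across independent spacers. Mismatches concentrated at one end suggest a border is still wrong, and a motif on the other side suggests reversed arrays.

Finally, I will scan both plasmid strands for matches beside that motif and propose changes that disrupt them while preserving plasmid function. Before ordering, we should test interference by comparing transformation with an intact and an altered site.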